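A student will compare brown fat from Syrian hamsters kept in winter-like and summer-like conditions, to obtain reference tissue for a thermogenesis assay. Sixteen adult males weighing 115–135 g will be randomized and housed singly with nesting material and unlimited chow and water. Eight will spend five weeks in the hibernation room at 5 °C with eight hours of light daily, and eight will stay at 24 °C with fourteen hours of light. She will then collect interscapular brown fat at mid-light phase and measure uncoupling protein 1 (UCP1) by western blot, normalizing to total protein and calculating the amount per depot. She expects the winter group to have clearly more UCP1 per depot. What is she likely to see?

Cold should drive sympathetic stimulation of brown fat, building both tissue and UCP1, and five weeks is ample time for that. But these are hibernators, so let's think about whether they could be doing something other than keeping warm. Some might start torpor bouts toward the end, although Syrian hamsters often take longer. Would that remove the difference? I don't think so, because they recruit brown fat in preparation for hibernation and rely on it to rewarm. UCP1 protein also turns over across days, so being torpid on collection morning shouldn't erase weeks of accumulation.

Then there's the summer group. Fourteen hours of light is above the roughly twelve and a half they need to read the day as long. At 24 °C they may have some thermogenic activity, but the demand is far below that at 5 °C, even with a nest. Both groups are housed singly, so huddling can't soften the cold, and unlimited chow lets them fuel the response. Short days will probably shrink the testes and may shift body weight, but they tend to favor brown fat growth in this species. Temperature and day length do change together, which would matter if she wanted to know the cause, but she only needs reference tissue.

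Could the measurement treat the groups differently? Cold brown fat usually holds less lipid and more protein per gram, so depot weight could mislead, and UCP1 per microgram of protein could understate recruitment. Scaling to the whole depot's protein, as her per-depot calculation requires, handles both. And with randomized males of similar weight, eight per group should resolve an effect of the size I'd expect.

So she is likely to see clearly more UCP1 per depot in the winter group, with some spread between animals. I'd have her go ahead as planned.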